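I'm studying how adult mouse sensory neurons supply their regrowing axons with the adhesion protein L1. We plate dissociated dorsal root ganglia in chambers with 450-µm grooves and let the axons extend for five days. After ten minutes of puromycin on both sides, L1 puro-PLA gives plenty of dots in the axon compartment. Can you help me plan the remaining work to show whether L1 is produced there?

Each dot arises when antibodies against puromycin and L1 bind close together, usually on a chain tagged during the pulse. Tagged chains leave the ribosome, so the dot records their position at fixation. Your grooves can be crossed in ten minutes at 0.75 µm/s, within fast transport speeds. Some dots could therefore have come from cell bodies.

Your priority is to repeat the pulse on the axon side alone and verify that cell bodies have essentially no dots. Alongside it, pulse only the cell bodies in sister chambers and image both sides to see how much signal appears in axons. Crossover has been little characterised, so you cannot borrow a correction factor. Keep whichever side you dose at lower volume, and fix immediately after equal pulses.

Add axonal inhibitor pretreatment for background and roughly 24 hours of axonal L1 siRNA for specificity. Across independent preparations, compare dots per tubulin-positive area at matched distances. Axon-only signal above background, with unlabelled somata, supports local production. Exceeding the soma-only condition strengthens that case.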